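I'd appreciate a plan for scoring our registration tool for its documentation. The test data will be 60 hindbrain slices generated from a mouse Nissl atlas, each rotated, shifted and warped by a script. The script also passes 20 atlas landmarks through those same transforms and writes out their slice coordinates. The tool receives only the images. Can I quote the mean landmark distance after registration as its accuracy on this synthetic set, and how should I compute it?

Yes, you can. Landmark distance misleads when someone has to find the points by eye. Their placement error enters the score, and with an accurate registration it can outweigh the tool's own. Your slice coordinates are calculated from the very transforms that made the images, so there is no annotator error to separate. Ordinary target registration error measures what you want.

1. Check the bookkeeping. Send each exported slice coordinate back through the true mapping and confirm that it returns to its atlas landmark, apart from negligible numerical error. Display a few points on their images too, to catch swapped axes or a misplaced origin.

2. Check that the landmarks are scattered through the stack, including its ends and the edges of the tissue. The score only speaks for the places that it samples.

3. Fix the tool's settings and register all 60 slices. If you need to tune the settings, do so on a separately generated stack.

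4. Map each landmark's slice coordinate into the atlas with the tool's estimated transform, and convert from voxels to micrometres.

5. Calculate its distance from the original atlas landmark as √(Δx² + Δy² + Δz²). Keep all three axes, since placing a slice at the wrong depth is also an error.

6. Average the 20 distances, and give the median and maximum as well. Inspect the overlays at the worst points, and keep real failures in the summary.

7. Record the atlas version, pixel size, slice spacing, distortion ranges and random seed so that users can repeat the test.

The result applies to these synthetic slices. It is probably optimistic for real sections, which may be harder to register than a distorted copy of the atlas. Go ahead and quote the mean as the tool's error on the synthetic set.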